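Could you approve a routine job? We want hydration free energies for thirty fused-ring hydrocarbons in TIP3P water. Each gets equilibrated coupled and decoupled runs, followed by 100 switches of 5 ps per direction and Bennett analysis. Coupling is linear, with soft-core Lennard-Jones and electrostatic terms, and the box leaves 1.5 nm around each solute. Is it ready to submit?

Infinite energies from overlapping atoms would be most people's first thought, and your soft cores prevent those. What remains is an abrupt structural event squeezed into a very short protocol. A schedule that advances regardless of whether the system has followed lets such events happen late, at an irreversible cost.

Here water will sit within the emerging rings and then be driven out all at once. Insertion work will be inflated, especially for your largest compounds, and poor convergence could pass for a trend with molecular size.

Before submitting, keep the soft cores but mix the states by enveloping distribution sampling with negative s. This pulls the gap ΔU = U_B − U_A toward a moving offset E, so leftover water strengthens the coupling and is cleared earlier. The customary positive s would favour whichever state is already lower in energy.

Measure the mean μ and standard deviation σ of ΔU in each end state, with A decoupled. For each compound, use E(λ) = (1−λ)μ_A + λμ_B and s = αkT/(|μ_A−μ_B| + 2σ_A + 2σ_B), beginning at α = −10. Include the offset's change in the work, and add E(1) to the A-to-B result. Submit once a pilot on your largest compound shows less dissipation than linear coupling and adequate overlap between directions.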